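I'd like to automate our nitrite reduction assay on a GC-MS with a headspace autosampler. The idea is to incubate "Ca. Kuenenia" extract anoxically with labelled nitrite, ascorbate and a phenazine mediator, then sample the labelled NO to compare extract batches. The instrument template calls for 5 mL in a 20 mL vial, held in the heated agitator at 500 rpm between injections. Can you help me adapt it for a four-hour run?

The most important edit is to disable the agitator. Headspace templates use it to speed equilibration, but your vial contains a working enzyme, and Kuenenia preparations reduce nitrite more slowly when shaken under these assay conditions. You could end up underrating every batch.

Next, cut the liquid to 0.3 mL, as a higher ratio of gas to liquid increases their activity. Use anoxic 200 mM phosphate at pH 6.2 with 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 20 µg of protein per mL. Start with 0.5 mM nitrite, seal, and hold in the dark at 30 °C. Crude extract at that loading keeps a constant rate for four hours unmixed. Treat your NO standards the same way.

An autosampler's motion could act differently from another shaker's. If you want to use it, first compare triplicates of one extract with agitation on and off, matching temperature, fill and oxygen exclusion. Judge by nitrite loss at two and four hours, corrected with enzyme-free blanks for each mode. Without an improvement that plainly exceeds vial-to-vial variation, save the method at zero rpm.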